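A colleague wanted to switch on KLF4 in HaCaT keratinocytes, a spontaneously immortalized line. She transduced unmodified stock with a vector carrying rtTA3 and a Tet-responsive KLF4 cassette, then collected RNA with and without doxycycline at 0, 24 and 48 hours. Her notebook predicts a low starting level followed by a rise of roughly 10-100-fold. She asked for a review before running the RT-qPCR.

Check first how the host was immortalized. Lines made with a Tet-Off system, such as HGrC1, express the transactivator tTA, which turns on a Tet-responsive promoter without doxycycline. Her HaCaT cells became immortal spontaneously and received no earlier constructs, so they have no source of tTA, and her prediction is reasonable.

She should proceed as planned, taking ΔCt as transgene Ct minus reference Ct and calculating induction as 2^(untreated ΔCt − treated ΔCt). The usual check that untreated expression is a small fraction of treated expression is enough.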